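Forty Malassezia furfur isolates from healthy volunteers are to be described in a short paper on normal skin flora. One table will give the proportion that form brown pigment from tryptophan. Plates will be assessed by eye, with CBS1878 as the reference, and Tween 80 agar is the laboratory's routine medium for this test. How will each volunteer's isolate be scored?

Scoring will use peptone-free modified Dixon agar: 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. The routine agar could undercount producers, since CBS14141 looks weak there but browns on this base, while CBS1878 browns on both and gives no alert. After four and eight days at 30 °C, plates with 0.1, 0.25 and 0.5 mg/ml L-tryptophan will be compared with each isolate's tryptophan-free plate. Pale isolates tested solely on Tween 80 agar will be tabulated as unclassified.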